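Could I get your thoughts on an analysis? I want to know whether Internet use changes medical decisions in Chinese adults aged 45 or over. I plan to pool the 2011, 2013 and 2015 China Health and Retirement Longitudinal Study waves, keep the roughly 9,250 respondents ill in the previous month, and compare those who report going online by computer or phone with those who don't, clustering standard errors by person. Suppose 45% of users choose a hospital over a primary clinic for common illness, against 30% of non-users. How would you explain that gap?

The tempting explanation is that people read about their symptoms online, become more worried or more selective, and bypass the clinic. But who was online among Chinese over-45s in 2011 to 2015? They were a small minority, and much more likely to be urban, educated, younger and well off. Such people also tend to live nearer hospitals and hold more generous employee insurance, while many non-users live in villages where the clinic is the only convenient choice. All of that pushes in the direction of your gap.

Could it be big enough? As a rough illustration, suppose 50% of urban and 20% of rural residents choose a hospital, regardless of Internet use. If five-sixths of users and one-third of non-users are urban, you get exactly 45% and 30% with no Internet effect at all. Clustering by person corrects the standard errors for repeated observations, but leaves this bias untouched.

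I would first compare within urban and rural groups, then adjust for education, income, age, insurance, health, province and wave, checking that users have comparable non-users. Following people who went online between waves would also remove stable personal differences, although few may have been ill in both waves.

So I would report that users choose hospitals 15 percentage points more often, and that who they are and where they live could explain much or all of it. This comparison cannot show that going online changed their decisions.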